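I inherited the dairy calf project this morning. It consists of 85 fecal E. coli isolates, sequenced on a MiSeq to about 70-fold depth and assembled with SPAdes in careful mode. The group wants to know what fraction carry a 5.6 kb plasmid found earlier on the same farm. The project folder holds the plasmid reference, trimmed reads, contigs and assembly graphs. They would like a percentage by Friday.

Searching the contigs will give me a minimum. What would a missing hit mean, though? SPAdes can discard a whole plasmid that was sequenced perfectly well. I thought of checking the graphs, but they come out of the same simplification as the contigs, so both can be blank together. Having 70-fold depth doesn't protect me, and neither does finding the plasmid in the next calf.

So every negative sends me back to its reads. I'll map them against the plasmid and that isolate's assembly together, to expose shared sequence as ambiguous. I need the fraction of plasmid bases covered, and the plasmid's median depth divided by the chromosome's. Confirmed carriers and negative controls will set my cutoffs.

Almost full coverage at a carrier's depth counts, whereas hits on mobile elements alone don't. I'll also rerun the negatives through plasmidSPAdes, remembering that it misses plasmids at chromosome-like depth. Very shallow signals could be contamination or a few carrier cells, so those extracts get PCR.

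If this isn't finished by Friday, I'll write "at least" before the percentage and label the rest "not detected in the assembly".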